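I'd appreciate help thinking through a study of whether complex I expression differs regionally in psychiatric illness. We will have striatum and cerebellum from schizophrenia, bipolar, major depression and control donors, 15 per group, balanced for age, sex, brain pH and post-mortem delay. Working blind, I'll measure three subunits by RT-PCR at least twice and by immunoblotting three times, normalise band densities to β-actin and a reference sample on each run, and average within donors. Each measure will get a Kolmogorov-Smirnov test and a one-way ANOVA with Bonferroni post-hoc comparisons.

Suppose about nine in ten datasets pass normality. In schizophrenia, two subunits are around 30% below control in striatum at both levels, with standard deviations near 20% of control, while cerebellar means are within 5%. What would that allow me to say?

You could say that two complex I subunits are reduced in the striatum of donors with schizophrenia, at both the mRNA and protein levels, with no comparable reduction in cerebellum. That supports a regional difference in expression.

The striatal effect is large, at about 1.5 standard deviations. With 15 donors per group, the standard error of the difference is roughly 7% of the control mean, giving a t value near 4 and a 95% confidence interval of roughly 15–45% below control. After Bonferroni correction for six pairwise comparisons, p would be around 0.001. Blinding, balanced groups and agreement between transcript and protein all strengthen the finding.

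I did consider whether using ANOVA on the datasets that fail normality could have produced it. About one in twenty would fail by chance, so one in ten is unremarkable, and ANOVA tolerates moderate non-normality well when groups are equal in size. To mislead you, it would take extreme skew or a few wild donors driving the means. Those would also inflate the spread, whereas your standard deviations are only about 20%, and they would have to distort all four measurements. Nor is a 30% cerebellar deficit plausibly hiding behind means that agree within 5%. Your planned analysis is adequate for these comparisons.

If the cerebellar scatter is similar, those differences carry an uncertainty of roughly 15 percentage points either way. That excludes a reduction as large as the striatal one, although it leaves room for a small change. To put a p value on the regional contrast itself, compare each donor's striatum-minus-cerebellum value between groups, with each region scaled to its control mean.

I would report it as: "In schizophrenia, mRNA and protein levels of two complex I subunits were approximately 30% lower in striatum, with no detectable difference in cerebellum."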